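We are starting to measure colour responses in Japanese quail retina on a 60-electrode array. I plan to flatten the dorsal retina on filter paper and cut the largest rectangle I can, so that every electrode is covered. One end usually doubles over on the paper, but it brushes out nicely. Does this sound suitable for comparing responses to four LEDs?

You could mistake suppressed tissue for weak colour responses. In chick retina, corners tend to trigger spreading depression, a depolarising wave that can silence the whole piece, and quail plausibly behaves likewise. Leave out the end that doubled over, however flat it now looks. Cut a piece 2–3 mm across from retina that never folded, and round every corner before transfer, even if some electrodes stay uncovered. This advice rests on practical experience in chicks, so check your own pieces for an advancing milky front and for stable responses to repeated flashes.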